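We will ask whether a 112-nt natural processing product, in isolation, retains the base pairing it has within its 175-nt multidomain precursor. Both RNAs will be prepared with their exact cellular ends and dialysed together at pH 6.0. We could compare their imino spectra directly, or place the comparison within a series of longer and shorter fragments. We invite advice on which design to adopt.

Buffer mismatch is the usual objection to such overlays, but dialysing the samples together answers it. I paused longer over judging a region from one truncation. What a cut leaves behind can disrupt the rest, rather as infected mice can fare worse without one T-cell subset than without both, for unknown reasons. In RNA, a fragment can misfold, probably through stranded halves of helices, while a shorter one folds natively, and a single terminal nucleotide can matter. That is why searches for a minimal core need ladders that continue past failures.

The error arises, however, only when one fragment is taken to represent others. Here the cell has fixed the ends, and the question concerns exactly that molecule. If a leftover strand rearranges its pairing, that is the answer sought, and recovery at another length would not change it. Make the two RNAs and compare them directly, at the same temperature, using 1D imino spectra and NOESY overlays.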